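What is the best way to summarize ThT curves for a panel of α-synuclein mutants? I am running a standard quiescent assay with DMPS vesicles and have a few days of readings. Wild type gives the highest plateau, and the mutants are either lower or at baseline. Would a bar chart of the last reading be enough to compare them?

First extend the measurement to at least 400 h, with 600 h available. Slow mutants can look inactive or finished for 200–300 h on DMPS and then exceed wild type by a factor of 50 or more, which would invert your chart. If wild type occupies over 1% of your detector's scale, rerun at lower gain to avoid saturation. Track spare wells by circular dichroism and electron microscopy throughout, as fibrils can remodel without any ThT change. Then show whole curves, with rankings at several time points.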